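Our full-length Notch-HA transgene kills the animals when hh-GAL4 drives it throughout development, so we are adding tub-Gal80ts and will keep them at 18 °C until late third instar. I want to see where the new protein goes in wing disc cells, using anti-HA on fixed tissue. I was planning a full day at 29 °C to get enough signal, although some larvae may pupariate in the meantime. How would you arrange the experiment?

Your full day at 29 °C is far more than antibody detection needs. Two hours gives tagged Notch in individual, well-separated posterior cells, and it is then still in the endoplasmic reticulum (ER). A day of expression would pile up protein of different ages and hide the order of its movements. The shorter schedule also takes only six hours, including the chase, which helps with larvae close to pupariation.

Begin with three sets of siblings: unshifted, warmed for two hours, and warmed overnight. Stain with rat anti-HA 3F10 at 1:500 and anti-Calnexin99 at 1:100. Scan from apical to basal, because the early signal consists of puncta around the nucleus.

Survival at 18 °C does not prove that the transgene is silent, so make sure the unshifted discs are blank, and deal with any leak first. If only the overnight set stains, try lengthening the pulse.

Once you see scattered cells with HA in the ER, pulse a new batch and put it back at 18 °C. Fix at 0, 1, 2 and 4 hours to follow Notch through the Golgi to the apical membrane and endosomes.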